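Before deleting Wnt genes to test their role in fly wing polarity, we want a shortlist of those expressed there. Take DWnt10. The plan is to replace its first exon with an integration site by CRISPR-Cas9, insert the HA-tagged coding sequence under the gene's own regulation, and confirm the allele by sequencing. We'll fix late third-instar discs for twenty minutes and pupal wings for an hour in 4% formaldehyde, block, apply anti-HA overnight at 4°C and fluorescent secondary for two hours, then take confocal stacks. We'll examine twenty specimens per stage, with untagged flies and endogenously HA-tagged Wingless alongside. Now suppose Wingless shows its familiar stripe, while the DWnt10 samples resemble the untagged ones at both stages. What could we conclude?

Let's trace what has to happen for us to see a signal. The gene must be transcribed, the tagged protein must accumulate, and enough must stay in one place to exceed background. The Wingless stripe shows that fixation, antibodies and imaging work, but Wingless is abundant and concentrated in a narrow band of producing cells. It tells us little about our detection limit.

How much scarcer would DWnt10 need to be to disappear? As a rough illustration, if the Wingless stripe is ten to twenty times background, a protein thirty times less concentrated adds only about half the background, and less if it is secreted and dispersed. Differences of that size or greater between genes are ordinary, and a fluorescent secondary gives only modest amplification. Wnts can act at low concentrations, so an invisible amount could still matter. Twenty specimens won't rescue us, because they all share the same detection limit.

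We should also consider the allele. Replacing the first exon could disturb regulation, and a tag ahead of the signal peptide cleavage site would be lost. Sensible design makes these lesser concerns, although sequencing confirms only the DNA. Even a perfect allele leaves the sensitivity problem intact.

We could therefore conclude only that HA-DWnt10 is undetectable by this stain at these two stages. Weak expression and silence would look alike, so dropping the gene could leave a redundant Wnt in place and undermine a later negative polarity result. To distinguish them, we need a more sensitive test, such as single-molecule or HCR in situ hybridization in wild-type wings. We could also put GAL4 into the integration site we already have and drive nuclear GFP, which amplifies the signal and keeps it in the producing cells. Until such a test is also negative, DWnt10 stays on our deletion shortlist.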